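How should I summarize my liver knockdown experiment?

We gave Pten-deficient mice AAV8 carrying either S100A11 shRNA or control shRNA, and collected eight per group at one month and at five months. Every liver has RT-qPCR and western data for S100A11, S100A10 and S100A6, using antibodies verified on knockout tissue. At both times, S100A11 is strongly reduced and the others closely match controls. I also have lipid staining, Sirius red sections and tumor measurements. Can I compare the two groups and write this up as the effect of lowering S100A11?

Best answer: Yes, the ordinary comparison is appropriate.

Extra groups become necessary when sustained S100A11 knockdown also lowers S100A10 protein in the liver, which qPCR and short culture experiments can miss. That loss could exaggerate a fibrosis benefit, conceal tumor protection and shift steatosis in either direction. However, you measured S100A10 protein with a specific antibody in the treated livers, early and at the endpoint, and it was preserved. You have no need for an S100A10-only group or an S100A10 rescue.

Proceed as follows.

1. Divide each band's signal by its loading control, then by the mean normalized signal of control mice from the same time point. Express the qPCR results relative to reference genes and those same controls.
2. Calculate percent knockdown as 100 × (1 − relative level). Give both time points, because silencing can fade.
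3. Score lipid and collagen area blind to treatment. Average the fields within each liver so that each mouse contributes one value.
4. Compare treated and control mice at each time, and report differences with confidence intervals. An unchanged fat score at one month is no reason for alarm, since improvement can take several months.
5. Analyze tumor number and tumor volume separately. One can change without the other.
6. Describe the outcomes as effects of S100A11 knockdown with S100A10 protein preserved, and show the blots. The usual off-target caveat for a single hairpin still applies.

Evidence for the secondary loss is thin, and labs disagree about what S100A10 loss does to liver fat, so neither should be assumed in a given model. Anyone borrowing this answer should check their own treated livers, as you already have.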